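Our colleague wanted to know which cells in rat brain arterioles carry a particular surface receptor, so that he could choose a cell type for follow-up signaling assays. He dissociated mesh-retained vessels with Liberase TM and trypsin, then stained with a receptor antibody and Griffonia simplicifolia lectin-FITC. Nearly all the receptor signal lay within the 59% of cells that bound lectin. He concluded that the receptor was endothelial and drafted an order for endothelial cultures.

The order should wait, because the receptor is probably on smooth muscle. The lectin's reputation comes from settings such as mouse brain. In these rat digests, it marks vascular smooth muscle and leaves CD31-positive endothelium unlabeled.

He should repeat the stain with lectin-FITC, anti-CD31-PE and a viability dye, giving CD11b and the receptor their own channels. This check matters because supporting evidence is sparse and other groups' findings vary. If lectin and CD31 separate cleanly, he can compare receptor signal in lectin-positive, CD31-negative cells with that in CD31-positive cells, using live, CD11b-negative singlets for both. If many cells carry both labels, lectin alone cannot assign the receptor to a cell type.

Next, he should sort the populations for quantitative RT-PCR. Compared with whole cortex and the PE-positive cells, the lectin fraction should contain more Acta2 and Myh11 and less endothelial, myeloid, glial and neuronal marker RNA. If it does, and the receptor stays with that fraction, his signaling assays belong in smooth muscle cells.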